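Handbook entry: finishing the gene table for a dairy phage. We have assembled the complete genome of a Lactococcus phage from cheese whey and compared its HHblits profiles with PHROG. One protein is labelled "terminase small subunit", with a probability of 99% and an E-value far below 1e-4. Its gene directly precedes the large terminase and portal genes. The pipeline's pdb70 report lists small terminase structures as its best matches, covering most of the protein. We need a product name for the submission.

Enter "terminase small subunit", as the database suggests.

1. Confirm membership in the family. A probability of at least 80% and an E-value of at most 1e-4 suffice, and this protein passes. These scores show resemblance to the family, although they cannot vouch for its name.
2. Recall what would put the name in doubt. Trouble arises when a family is mislabelled, as phrog_800 probably was in the September 2021 release. In Kuttervirus, that supposed small terminase duplicates the usual one, lies among nucleotide metabolism genes and resembles deoxynucleoside kinases. Such agreement on another function outweighs even an excellent family score.
3. Read the evidence already in hand. Our gene is the sole candidate, occupies the expected place beside the large subunit, and matches small terminase structures. Nothing points to another function, so further investigation is unnecessary.
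4. Copy the label and record the family number, release and scores, so that others can trace the assignment. Describe the protein as a predicted DNA packaging component, and continue with the submission.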